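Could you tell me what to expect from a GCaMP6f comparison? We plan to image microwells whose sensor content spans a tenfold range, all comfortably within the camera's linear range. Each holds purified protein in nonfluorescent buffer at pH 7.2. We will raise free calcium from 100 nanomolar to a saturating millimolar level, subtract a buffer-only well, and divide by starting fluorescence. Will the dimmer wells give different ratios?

You needn't fear that sensor-rich wells will mop up the calcium, since you finish at saturation.

Your design does resemble a risky one, in which unequally bright samples are each divided by their own baseline. Light from the sample itself can then be counted as signal, much as tissue matrix's own fading glow makes fluorescent crosslinking read low in gels. Cellular glow probably explains why dim chromaffin cells, unevenly labeled by TH-Cre, give about sevenfold smaller ratios despite normal kinetics. There you would suspect weak expression first and consider Sox10-Cre.

But that distortion needs a second emitter that the blank leaves behind, and purified protein in your buffer supplies none. Sensor concentration multiplies the starting and final readings equally, so it cancels. Expect matching ratios, somewhat noisier in dim wells. Subtract your blank, calculate F/F0, and compare the wells directly.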